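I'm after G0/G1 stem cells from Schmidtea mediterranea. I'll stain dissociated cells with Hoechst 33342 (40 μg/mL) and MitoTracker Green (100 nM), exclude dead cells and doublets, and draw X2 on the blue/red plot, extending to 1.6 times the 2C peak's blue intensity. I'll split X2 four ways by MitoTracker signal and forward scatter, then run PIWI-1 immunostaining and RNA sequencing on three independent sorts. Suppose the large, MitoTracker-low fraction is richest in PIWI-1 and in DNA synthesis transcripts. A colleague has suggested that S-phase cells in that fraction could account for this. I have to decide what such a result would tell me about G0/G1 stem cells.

Let's put the gate on a DNA scale. If blue intensity tracks DNA, 1.6 times the 2C peak is 3.2C, so we admit cells up to 60% of the way through replication. With a peak width of roughly 5 to 10%, that extends well beyond G1, and doublet exclusion won't remove those cells.

Are there enough to matter? Suppose, roughly, that they make up 10% of X2. S-phase neoblasts tend to be large and, as stem cells, MitoTracker-low, so our split concentrates them. If most land in a fraction holding a fifth of X2, they could form 30 to 50% of it. They are rich in PIWI-1 and replication transcripts, so that could readily produce both signals. Late G1 cells also express those transcripts, and bulk sequencing can't separate the two sources.

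Our colleague's explanation is therefore quite plausible. The result would show enrichment for neoblasts, probably including many replicating ones, but wouldn't establish a G0/G1 stem cell population. We should compare Hoechst profiles across the four fractions, re-sort tightly around 2C, and measure PIWI-1 together with a short EdU or F-ara-EdU pulse, since early S overlaps 2C. Enrichment of PIWI-1-high, label-negative 2C cells would support the claim, provided X1 cells label well.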